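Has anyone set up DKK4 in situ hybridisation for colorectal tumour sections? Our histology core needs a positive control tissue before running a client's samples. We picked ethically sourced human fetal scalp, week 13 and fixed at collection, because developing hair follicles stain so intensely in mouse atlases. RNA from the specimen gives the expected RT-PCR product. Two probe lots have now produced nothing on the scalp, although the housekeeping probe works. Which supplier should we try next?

Change the control tissue before changing supplier. Uncultured human fetal skin is expected to be negative for DKK4 in sections, placodes included, so both lots may be fine. Nobody knows why it differs from mouse, as other WNT targets are present. Your PCR product only shows that some transcript exists, possibly far too little to see.

You can turn that kind of skin into a useful control.

1. Obtain viable fetal skin under your approvals and fix a portion at once as the native reference. Scalp has placodes from about week 12, compared with week 10 for eyebrow or upper lip and weeks 13 to 14 for trunk.

2. Lay the remainder on filters over DMEM plus 5% fetal bovine serum. Supplement half with WNT3A at 250 ng/mL and RSPO2 at 500 ng/mL, and half with vehicle. After roughly 20 hours at 37°C, process both like the tumours. The stimulated half is your positive control, and making it is the essential step.

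3. Probe the native reference for SHH, EDAR or FGF20, which will show that you have cut through placodes with usable RNA.

4. Run both DKK4 lots across the human pieces, alongside mouse embryo skin with a mouse probe. Look for abundant mouse signal, an empty native reference, slight signal with vehicle and an obvious rise with the ligands.

5. Accept a lot that detects the rise, and log marker-positive native placodes as below detection for DKK4. If nothing rises, examine both probe and stimulation before using client slides.

Before borrowing another placode control from a mouse atlas, look at human raw counts and positive cell fractions. Calculate average log2 fold change × (fraction positive in placode / fraction positive in interfollicular epidermis), shortlist values over 1.5, and confirm by staining.

This advice rests on limited evidence from first- and second-trimester skin, which your panel will check. It predicts nothing about adult skin, organoids or the tumours themselves.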